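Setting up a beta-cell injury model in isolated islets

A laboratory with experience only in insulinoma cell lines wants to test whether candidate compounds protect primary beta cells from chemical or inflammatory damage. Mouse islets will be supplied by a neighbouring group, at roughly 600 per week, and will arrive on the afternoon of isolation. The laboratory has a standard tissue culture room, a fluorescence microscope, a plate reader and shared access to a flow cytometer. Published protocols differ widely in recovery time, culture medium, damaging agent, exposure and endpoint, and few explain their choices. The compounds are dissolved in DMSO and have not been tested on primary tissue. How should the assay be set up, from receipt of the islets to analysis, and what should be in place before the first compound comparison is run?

Start with cytokine injury of intact islets. Handpick on arrival and rest overnight in RPMI 1640 with 11 mM glucose and 10% serum. Place ten size-matched islets in 200 µL per inner well of low-attachment plates, in triplicate.

Pretreat with compounds for one hour, keeping DMSO at 0.1% throughout. Add IL-1beta, TNF and IFN-gamma (try 1, 10 and 10 ng/mL) for 48 hours. Score Hoechst and propidium iodide images blind, treating each isolation as one replicate. For chemical injury, substitute freshly dissolved streptozotocin for 16 hours, titrating closely around 1 mM, since 1.5 mM can kill nearly all islet cells.

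Before comparing compounds, establish 30 to 50% death across three isolations, with vehicle below 10%, protection by a control (L-NMMA for cytokines, nicotinamide for streptozotocin), and non-toxic compound doses. Either injury can also kill non-beta cells, so measure living beta and non-beta cells at your chosen dose by insulin-stained flow cytometry, as fractions of all cells, dead included. Confirm hits the same way and by glucose-stimulated insulin secretion.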